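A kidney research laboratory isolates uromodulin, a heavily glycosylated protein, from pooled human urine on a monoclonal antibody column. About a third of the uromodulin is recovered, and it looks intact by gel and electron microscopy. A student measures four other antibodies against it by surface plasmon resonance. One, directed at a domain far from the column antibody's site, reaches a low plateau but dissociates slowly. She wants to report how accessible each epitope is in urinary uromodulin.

**1. Can she conclude that this epitope is mostly hidden in urine?**

She cannot yet, because she has measured only the third that her column recovered. An antibody that favors certain glycoforms brings along all the glycans on those molecules, which can change binding at remote sites without visible structural change. Slow dissociation shows only that the complexes that form are stable.

**2. What should she do next?**

She should divide one urine pool among her column, a column against another epitope, and a less selective method such as salt precipitation, followed by identical cleanup. She should then titrate all four Fabs at equal antigen capture, using no epitope as an internal standard. Fabs bound per subunit equal (maximum Fab response / captured antigen response) × (subunit mass / Fab mass).

**3. How should she interpret the outcome?**

If the plateau depends on the purification, the least selective preparation best represents urine. Site-specific glycan analysis can support a glycan explanation, though only by correlation. The effect is not guaranteed for uromodulin, and a low plateau in all three preparations would support her first reading.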